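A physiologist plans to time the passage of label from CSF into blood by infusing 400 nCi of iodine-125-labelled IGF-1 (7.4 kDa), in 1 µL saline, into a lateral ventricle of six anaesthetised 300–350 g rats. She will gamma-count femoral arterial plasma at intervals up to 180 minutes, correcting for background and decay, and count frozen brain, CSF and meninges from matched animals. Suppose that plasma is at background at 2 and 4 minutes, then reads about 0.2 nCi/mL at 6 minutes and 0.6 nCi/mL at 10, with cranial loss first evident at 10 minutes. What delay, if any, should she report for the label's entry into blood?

I first wonder whether background means no entry or merely too little to see. With roughly 12 mL of plasma, 0.2 nCi/mL represents about 0.6% of the dose, and 0.6 nCi/mL about 2%. Some label will leave plasma, but these are still small amounts. Could steady entry from time zero have been missed? That would put the 4-minute reading near 0.13 to 0.24 nCi/mL, comparable to the level detected at 6 minutes. Instead, the two positive readings extrapolate to zero at about 4 minutes. A gradually accelerating trickle could hide earlier, but that would still mean little early transfer.

Next I compare the two measurements. Cranial counts come from different animals, so variation in dose and dissection doesn't cancel, and iodine-125 is attenuated differently in brain and a small standard. Those errors could easily conceal a 1% loss. Plasma is measured against near-zero background, so its earlier signal is no contradiction.

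I would report an apparent delay of about 4 to 6 minutes, with label undetected at 4 and first detected at 6, stating the detection limit and when the clock started relative to infusion. This times detectable label, without establishing that it is intact IGF-1.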